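Dividing by a reference misleads whenever the thing being corrected fails to keep pace with it. Urine chemists allow for dilution by dividing each compound by the total concentration of dissolved particles. Some readings, however, barely fall when a person drinks. Dilute the urine fourfold, and such a compound seems to quadruple. Any ratio carries a similar hidden assumption of proportionality.

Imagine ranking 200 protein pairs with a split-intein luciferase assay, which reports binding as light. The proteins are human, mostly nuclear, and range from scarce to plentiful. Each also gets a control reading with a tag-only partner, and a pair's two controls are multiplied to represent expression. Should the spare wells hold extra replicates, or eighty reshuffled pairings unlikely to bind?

Replicates would sharpen a simple ratio of light to expression, but a reference that outruns the background distorts every replicate alike. The multiplied controls are the urine's overall concentration, and background light is the compound that lags. In this assay, a tenfold rise in that product can bring only about fivefold more background. Division then demotes plentiful binders, promotes scarce non-binders and barely improves on raw light.

Choose the reshuffled pairs. Unlike a flat urine reading, this background follows a usable trend. Run them alongside the candidates, covering the same expression range, and fit a line through their signals against the control product, with both axes logarithmic. Then rank each candidate by how far above the line it sits.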